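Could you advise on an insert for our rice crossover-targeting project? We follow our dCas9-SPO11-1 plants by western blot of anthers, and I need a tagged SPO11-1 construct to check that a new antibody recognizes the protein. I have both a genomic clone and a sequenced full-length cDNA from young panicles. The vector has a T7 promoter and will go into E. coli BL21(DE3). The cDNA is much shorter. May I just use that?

Most people would pick the cDNA, and here they would be right.

Introns become a concern when the fusion must function in rice meiosis. There, a cDNA version may fail to restore fertility, so you would use genomic sequence and demonstrate rescue of a spo11-1 null before typing pollen alongside a parental mixture. Findings on crossover targeting are mixed, so your plant lines need those checks themselves.

This insert, however, is going into E. coli, which cannot splice plant introns. The product only has to display its epitopes on a blot.

1. Confirm that the cDNA encodes the region used to raise the antibody.
2. Clone it in frame with the tag and sequence the insert.
3. Induce expression, keeping uninduced and empty-vector cultures as controls.
4. Run denatured whole-cell lysates, so that insoluble protein is included.
5. Probe duplicate blots with the new antibody and an anti-tag antibody.

Look for the same induced band at the predicted size on both. This construct needs no fertility test.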